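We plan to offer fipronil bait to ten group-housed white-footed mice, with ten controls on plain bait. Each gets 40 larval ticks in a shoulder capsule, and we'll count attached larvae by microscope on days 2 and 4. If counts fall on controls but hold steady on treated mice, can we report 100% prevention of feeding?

You would be inferring departures from how many remain, and a total can stay level while its members change. In yeast, a chemical mark on new DNA-packaging proteins barely rises at a repaired break even as they arrive, probably because enzymes erase it just as quickly.

In your capsules, larvae that attach late or grow into view replace those that drop off fed, while dead ones stay in the count. Microscopy misses many feeders altogether. Survivors can therefore leave without lowering your total.

So no, don't report 100%, even with a caveat, because subtraction overstates efficacy. At infestation, cage each mouse separately over water. Collect replete larvae twice daily through day 4, or longer if any are still feeding. Efficacy is 100 × (C − T)/C, where C and T are mean recoveries per control and treated mouse. Recalculate with molted nymphs about eight weeks later. Report how many mice yielded survivors, and measure plasma fipronil sulfone in each treated animal, since one light eater can produce them all.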